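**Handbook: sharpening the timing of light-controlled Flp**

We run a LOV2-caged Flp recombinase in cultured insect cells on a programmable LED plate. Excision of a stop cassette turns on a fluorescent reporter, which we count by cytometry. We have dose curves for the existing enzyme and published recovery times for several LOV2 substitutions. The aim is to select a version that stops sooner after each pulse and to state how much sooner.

A reporter count records every excision since the enzyme was first expressed, including those made in darkness. Recovery mutations often damage the cage, so choosing by published lifetime alone can give a construct that converts cells before the experiment begins.

1. **Make several variants, expecting raised background.** Both faster and slower mutants can leak or lose their light response. The evidence is thin and varies between laboratories, so test this for Flp.
2. **Run each beside the parent, lit and unlit.** Match expression and growth time, because leak accumulates. Reject leaky or unresponsive variants before any kinetic work. This step matters most.
3. **Fix the temperature and measure the ceiling under prolonged light.** Warming can change recombination severalfold, and cells lacking the construct cannot convert. Report the dark fraction alongside induction, (light − dark)/(ceiling − dark).
4. **Use pulse periods of 10 and 60 seconds, with 10–50% illumination.** A faster variant lags across long gaps and catches up across short ones. A weakened enzyme stays behind throughout.
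5. **Fit the fusion's own rate.** Model the active fraction as dp/dt = kon(1 − p) − koff·p. Make kon proportional to intensity, around one per second in bright light and zero in darkness. With DNA sites saturated, R is R0 times the binomial probability that at least x of four subunits are active. Predicted induction is 1 − exp(−∫R dt). Fit koff and R0 for each variant, so that weak catalysis is not mistaken for speed. This model omits leak and suits only tight variants.
6. **Repeat for x from one to four.** Absolute rates depend strongly on x, so report mutant-to-parent koff ratios and check that the conclusion holds throughout. The parent should deactivate in tens of seconds. Be prepared for a tenfold gain in isolated LOV2 to become only about twofold here.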